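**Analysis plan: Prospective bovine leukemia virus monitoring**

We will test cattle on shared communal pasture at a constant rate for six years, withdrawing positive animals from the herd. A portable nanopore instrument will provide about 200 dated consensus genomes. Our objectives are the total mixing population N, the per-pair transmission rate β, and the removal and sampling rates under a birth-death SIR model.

We will cross-check N and β using approximate Bayesian computation, which tends to recover them much better than BEAST2 v2.1.3. Under default priors, that program can overshoot N roughly fivefold and undershoot β roughly tenfold while converging normally.

Our chain will favor parameters whose simulated trees, ten per proposal, best match our dated tree by mean normalized tree-shape kernel score. All trees will be size-matched, ladderized and rescaled. BEAST2 will supply removal and sampling rates, where it is more accurate. Because other groups' findings vary, we will first benchmark both on simulated herd alignments.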